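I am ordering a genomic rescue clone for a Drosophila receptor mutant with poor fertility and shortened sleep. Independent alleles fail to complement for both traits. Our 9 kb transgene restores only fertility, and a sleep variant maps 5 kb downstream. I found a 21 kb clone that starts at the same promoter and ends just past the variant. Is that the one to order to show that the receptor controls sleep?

Start much wider. Partial rescue and a variant outside the gene both suggest distant regulation. The map cannot reveal enhancers shared by your strains, and the 21 kb clone adds nothing upstream.

Aim for roughly 25–40 kb on both sides, including the whole of any neighboring gene containing the variant. In worms, overlapping clones can rebuild such a span within arrays. In flies, use one large attB BAC integrated with phiC31.

Compare it with the 9 kb construct, the 21 kb clone and empty vector at the same landing site, since the marker may affect behavior. Assay at least three independent lines three times each, scoring sleep and fertility separately. If only the BAC restores sleep, trim each end and test a copy with the receptor disrupted. If it fails, extend the span before abandoning the gene.

The suggested flanks are borrowed from one worm locus, so let your deletions establish what the fly gene requires.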